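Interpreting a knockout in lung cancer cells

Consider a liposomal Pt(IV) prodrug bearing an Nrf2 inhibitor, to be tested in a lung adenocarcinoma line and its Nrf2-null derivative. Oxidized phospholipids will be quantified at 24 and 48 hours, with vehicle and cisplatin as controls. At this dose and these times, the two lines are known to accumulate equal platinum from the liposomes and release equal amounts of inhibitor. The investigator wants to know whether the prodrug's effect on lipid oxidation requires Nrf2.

The natural first move is to compare the drug-induced rise in the two lines and read its disappearance as target dependence. In this case, that is the right approach.

Such reasoning can mislead when a knockout also changes how much active drug a cell receives. In liver cancer cells, loss of Nrf2 can abolish the response to a Pt(IV) particle while sparing the response to cisplatin. An uncharacterized clone therefore needs uptake and release measurements, for which glutathione levels are no substitute. For this pair, however, delivery and release are established as equal at the relevant dose and times. Underexposure cannot account for a lost signal.

Treat both lines in the same run, compare each with its own vehicle, and present absolute baselines with the fold changes. Inspect the cisplatin samples to confirm that oxidation can still rise in the null cells, since laboratories differ in how strong they find that response. With that control working, report a prodrug response confined to the parent as evidence that the effect requires Nrf2.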